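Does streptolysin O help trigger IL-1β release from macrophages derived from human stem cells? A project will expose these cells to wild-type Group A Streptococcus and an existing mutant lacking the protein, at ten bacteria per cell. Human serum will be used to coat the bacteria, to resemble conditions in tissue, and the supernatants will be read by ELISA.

An ELISA value is the end of several events. Bacteria contact the cells, some are swallowed, some of those survive, and the cells respond to signals from outside and inside. Both a deletion and a serum coat can alter these events, while the inoculum sets only the starting number.

In THP-1 macrophages matured with PMA and given no LPS, a particular streptolysin O mutant enters in substantially greater numbers than wild type, yet elicits less IL-1β. Once it is opsonized, still more enters, and the strains give similar release. Stem-cell-derived macrophages may behave differently, but a design using only coated bacteria could never tell you.

The first requirement is thus to vary serum. Grow each strain to log phase with and without 1:200 pooled human serum, and infect at MOI 10 for 30 minutes.

The second is to count what entered. Apply 100 µg/mL penicillin and 50 µg/mL gentamicin for 1 hour, wash four times, lyse in 0.025% Triton and plate. Because colonies reflect early killing too, you can confirm entry by staining bacteria in one colour before permeabilization and another afterwards.

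Since survival may diverge, the third is to hold parallel wells longer in antibiotics, take their medium for IL-1β and plate their lysates. Matching early and late counts let you report a comparison at comparable load.

Unequal counts do not establish a cause, because release can be independent of entry. They create a fourth requirement: repeat all four groups with cytochalasin D or vehicle, and verify by plating that entry was stopped. Unchanged IL-1β gives no grounds for invoking uptake. A drop makes uptake a believable contributor without revealing potency per bacterium. Alternatively, titrate inocula to equal intracellular loads, accepting that outside exposure will differ.

This project should add uncoated bacteria and two rounds of plating before judging streptolysin O.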